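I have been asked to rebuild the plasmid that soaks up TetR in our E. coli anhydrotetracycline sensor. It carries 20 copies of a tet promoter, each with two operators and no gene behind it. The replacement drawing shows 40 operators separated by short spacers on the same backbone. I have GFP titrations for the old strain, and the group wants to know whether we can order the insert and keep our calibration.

Those titrations arise from competition for TetR between the reporter and the array, so they reflect how much repressor the array actually holds. Bare, spaced operators hold TetR more effectively than operators inside promoters. Forty for forty should therefore give me more leak, lower fold induction and a lower half-maximal inducer concentration. I cannot assume the calibration will carry over.

Having no downstream gene does not stop a promoter from initiating transcription, which may disturb repressor binding. That explanation is unproven, and spacing could contribute. There is no established conversion factor, so I need to measure my own.

I will build 5, 10, 20 and 40 bare operators, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. I will titrate these beside the old array and the empty backbone, adding doses below our usual range. Then I will plot midpoint, leak and fold induction against sites per cell and take the shortest array that reproduces the old response. I expect it to have fewer than 40 operators.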